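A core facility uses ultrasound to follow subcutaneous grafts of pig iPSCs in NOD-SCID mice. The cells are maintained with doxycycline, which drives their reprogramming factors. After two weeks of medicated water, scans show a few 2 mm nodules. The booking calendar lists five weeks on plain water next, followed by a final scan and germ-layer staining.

**What would an empty final scan wrongly suggest?** It would suggest that the cells cannot form teratomas, although engrafted tissue may simply have regressed without transgene expression.

**What should replace the calendar?** Continue doxycycline until scans approach 10 mm, roughly seven weeks, within humane limits. Then withdraw it, measure daily and collect after seven days, when all three germ layers can already stain.

**When is earlier collection warranted?** Collect once diameter halves or reaches 5 mm. Halving can take under a week, but timing evidence is thin, so trust your scans.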